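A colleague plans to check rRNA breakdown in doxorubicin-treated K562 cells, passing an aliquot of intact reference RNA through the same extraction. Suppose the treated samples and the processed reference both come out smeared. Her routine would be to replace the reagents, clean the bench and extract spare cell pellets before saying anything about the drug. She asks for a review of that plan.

The reference RNA would have gone in intact and come out smeared without ever being in the treated culture. That places a fault in the handling or the run. Smears point to doxorubicin when controls stay intact, and Mycoplasma matters when fragment shape is used to argue a mechanism, since it gives sharp bands in doxorubicin-treated A2780 cells. Neither explains a damaged reference, so her routine is right. She should replace the reagents, confirm that the reference now survives extraction and electrophoresis, and then process the spare pellets.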